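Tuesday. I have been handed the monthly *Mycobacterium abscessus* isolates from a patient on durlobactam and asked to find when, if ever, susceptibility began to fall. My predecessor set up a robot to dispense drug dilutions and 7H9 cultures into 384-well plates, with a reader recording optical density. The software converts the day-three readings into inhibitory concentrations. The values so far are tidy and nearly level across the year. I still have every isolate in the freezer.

I should retest the series by agar dilution before naming any month. The robot still measures growth in broth, where PonA1 loss may shift the durlobactam MIC twofold at most despite a rise of over sixteenfold on agar. Precise readings cannot make that level line reassuring. I will spot every isolate and a susceptible reference on 7H10 with doubling concentrations from 1 to at least 128 mg/L, read on day five, and find the earliest reproducible fourfold rise over baseline. Evidence beyond laboratory strains is thin, so I will compare both formats.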